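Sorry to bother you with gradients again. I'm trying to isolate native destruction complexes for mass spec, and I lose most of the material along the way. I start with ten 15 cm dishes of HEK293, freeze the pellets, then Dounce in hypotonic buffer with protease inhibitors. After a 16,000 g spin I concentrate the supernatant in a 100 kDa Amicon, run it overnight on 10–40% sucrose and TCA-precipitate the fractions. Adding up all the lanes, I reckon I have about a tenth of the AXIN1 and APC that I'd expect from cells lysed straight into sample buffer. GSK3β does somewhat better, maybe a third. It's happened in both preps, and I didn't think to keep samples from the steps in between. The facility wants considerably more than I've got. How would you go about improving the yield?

My best bet is that most of your AXIN1 and APC is in the 16,000 g pellet. HEK293 cells express adenoviral E1B-55K, which can trap both in a large juxtanuclear aggregate that would probably sediment after detergent-free lysis. GSK3β has a substantial free pool, which would explain its better recovery. How much is trapped is uncertain and may vary between stocks, so locate the loss first.

Before another full prep, take one or two dishes through the protocol and blot equal cell equivalents of homogenate, pellet, supernatant, concentrate and pooled fractions for AXIN1, APC and E1B-55K. Rinse the Amicon membrane and the bottom of the gradient tube with sample buffer and load those too. Then fix whichever step is responsible:

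1. If the loss is in the first pellet, compare fresh cells lysed in 150 mM NaCl with 0.2 to 0.5% NP-40, which helps with incomplete lysis and membrane-bound material. Also co-stain cells for AXIN1 and E1B-55K. If much of the AXIN1 is in the aggregate, switch to a line without E1B, such as U2OS or RPE-1, since even what you solubilise may not be normal complexes. Harsher extraction would risk breaking the complexes, and 293T also expresses E1B-55K.
2. If it is in the Amicon, omit that step, since large scaffolds stick and aggregate during concentration. Lyse in two or three pellet volumes and load directly, across several gradients if necessary.
3. If it is at the bottom of the gradient, shorten the run to about four hours or add a 60% sucrose cushion.
4. If it disappears at precipitation, add 0.02% deoxycholate before the TCA and avoid overdrying, or ask the facility about SP3 bead cleanup.

Keep everything cold and add phosphatase inhibitors, because phosphorylation helps hold the complex together. A dilution series of whole-cell lysate will also firm up your estimate, as faint bands spread over many lanes are easy to undercount.

If yield is still short, I'd capture AXIN1 directly from cleared lysate with an antibody or endogenous tag. On-bead digestion needs far less material, although you lose the size information. Scale up only once the pilot recovers well.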